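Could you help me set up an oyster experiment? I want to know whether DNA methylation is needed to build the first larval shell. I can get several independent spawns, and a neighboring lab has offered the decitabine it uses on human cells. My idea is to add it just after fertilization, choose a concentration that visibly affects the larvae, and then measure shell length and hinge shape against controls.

Choose your treatment by measuring what it does to the DNA. In early embryos of the worm *Owenia* and the anemone *Nematostella*, cytidine analogs, the class that includes decitabine, cause damage while removing little methylation. Your selection rule could therefore give you deformed oysters with their methylation intact. Analogs do demethylate some animals strongly, including *Daphnia*, and the reason for the difference is unknown, so you need to check oysters themselves.

1. Divide each spawn among several compounds, each at several doses, with matched solvent controls. Use the developmental window you intend to study.
2. Put zebularine and GSK-3484862 alongside your decitabine. Zebularine is the best of the usual analogs in *Owenia*, though still weak. In *Nematostella*, 5 µM GSK-3484862 for 25 hours from fertilization leaves about a sixth of the methylation, and the embryos look normal. That makes it worth trying, with no guarantee in a mollusc.
3. Record cleavage, gastrulation, survival and organ formation. Keep disorganized embryos apart from larvae with a recognizable body plan.
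4. Measure global methylation in replicate batches. This step matters most. Shallow enzymatic methyl sequencing is enough, with unmethylated and methylated spike-in DNA to check conversion.
5. Subtract treated from control methylation for the absolute loss, and divide that by the control value for the relative loss. Report both. A slight, scattered loss may yield no significant differentially methylated regions.
6. Repeat the measurement in the shell experiment itself. If you later link shell gene expression to demethylation, check that those genes were methylated in controls and seek independent evidence, such as genetic disruption.

If methylation holds steady, change the drug, dose or timing, however misshapen the shells. If it drops in damaged larvae, toxicity remains a confound and you need a second method. If it drops and development is normal, go ahead with the shell measurements, with replication suited to that drop.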